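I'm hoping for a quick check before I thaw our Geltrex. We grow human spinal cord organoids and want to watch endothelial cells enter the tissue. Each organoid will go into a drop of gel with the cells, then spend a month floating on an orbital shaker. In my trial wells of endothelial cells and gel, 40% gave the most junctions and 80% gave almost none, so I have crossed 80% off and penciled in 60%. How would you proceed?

Going straight to 60% risks broken drops and discards your best starting point. That concentration is already borderline for collection and shaking. Embed at 80%, using 20 µL of Geltrex and 5 µL of cell suspension. The drop only carries the cells temporarily, releasing them onto the growing organoid, where they can connect despite failing in gel alone. This is unconfirmed for spinal tissue, so count surviving drops and stain the organoids for CD31. Dilute only if those networks are inadequate and softer drops withstand your shaker.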